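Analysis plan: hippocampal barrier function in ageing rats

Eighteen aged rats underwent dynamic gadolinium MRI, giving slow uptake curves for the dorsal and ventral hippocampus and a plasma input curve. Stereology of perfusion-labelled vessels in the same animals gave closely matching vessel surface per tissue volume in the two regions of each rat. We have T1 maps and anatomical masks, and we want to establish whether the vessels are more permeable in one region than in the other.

When leakage is slow, the Patlak slope, PS, approximates vessel permeability multiplied by vessel surface per tissue volume. A region can therefore have a steeper slope simply because it contains more vessel wall.

Where surface is unknown and may differ, as between lesions and healthy white matter, one reports plasma volume (vp) and gives contrasts with and without it as a covariate. A contrast lost on adjustment still permits higher permeability, since fewer, wider vessels hold more plasma per unit surface. Findings on vp in lesions and their rims vary between laboratories, so anyone extending this plan to lesions should check the direction locally.

In these rats, surface was measured independently and matches between regions. It cannot account for a slope difference, so we will compare slopes directly.

1. We will remove voxels containing cerebrospinal fluid from both masks, because the hippocampus borders the ventricles and fluid would distort its curves.
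2. We will average concentration within each region and fit C(t) = PS × ∫Cp dt + vp × Cp(t), where C is tissue concentration, Cp is plasma concentration, and the integral runs from injection to time t.
3. We will inspect the residuals for systematic curvature, which could indicate that contrast is returning to the blood and the model is unsuitable.
4. We will subtract ventral from dorsal PS within each rat, and plot these differences to look for outliers and marked skew.
5. We will run `t.test(d$dorsal, d$ventral, paired = TRUE)`, with one row per animal and no vascular covariate.
6. We will report regional means, the paired difference and its 95% confidence interval, together with the stereology.

A clear difference in PS will be read as evidence of a difference in permeability. If the interval includes zero, we will state how large a difference remains compatible with the data.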